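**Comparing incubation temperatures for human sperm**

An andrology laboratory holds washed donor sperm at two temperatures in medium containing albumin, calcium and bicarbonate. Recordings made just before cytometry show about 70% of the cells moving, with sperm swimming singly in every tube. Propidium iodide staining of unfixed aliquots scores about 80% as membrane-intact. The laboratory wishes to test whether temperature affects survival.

A single-cell gate measures viability fairly only when single cells represent the sample. Capacitating media can make motile sperm agglutinate, so that gating removes the living and viability falls well below motility. Such samples need a fixable viability dye, fixation and disaggregation before acquisition.

Here, the sperm swim singly at both temperatures, so there are no clumps to lose. Membrane integrity also exceeds motility, as it should. Keep the propidium iodide results. Divide dye-negative sperm by all gated sperm, compare temperatures within each donor, and report motility alongside.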